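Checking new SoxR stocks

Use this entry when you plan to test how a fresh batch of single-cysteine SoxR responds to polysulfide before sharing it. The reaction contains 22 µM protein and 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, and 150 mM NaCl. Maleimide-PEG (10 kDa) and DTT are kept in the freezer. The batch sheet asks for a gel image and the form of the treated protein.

Writing "persulfide" from labeled lanes alone overlooks a band: these treated variants run partly or wholly as dimers unless PEG reagent is added.

1. Treat for 15 minutes at 30 °C and reserve an unlabeled aliquot. This is the crucial sample, because only it shows the dimer.
2. Incubate the remainder likewise with 5 mM maleimide-PEG, then half of it with 1 mM DTT to test reversibility. Exceed 5 mM DTT if label remains.
3. Run all three unboiled on one non-reducing gel for direct comparison.
4. If labeling removes a dimer, test its sensitivity to handling. Desalt and repeat, including a PEG-free aliquot with N-ethylmaleimide in the loading buffer.
5. If it survives both yet yields to PEG, estimate crosslinking provisionally from the unlabeled lane. If quenching removes it, call it preexisting only with acid-quenched intact LC-MS evidence.
6. Confirm sulfur by intact mass with and without 5 mM iodoacetamide. Expect 32 Da per sulfur and 89 Da for a trapped persulfide, neither of which identifies the dimer's linkage.
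7. If the conflict stands, enter "DTT-reversible adduct, consistent with persulfide or labile sulfur bridge" on the sheet.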